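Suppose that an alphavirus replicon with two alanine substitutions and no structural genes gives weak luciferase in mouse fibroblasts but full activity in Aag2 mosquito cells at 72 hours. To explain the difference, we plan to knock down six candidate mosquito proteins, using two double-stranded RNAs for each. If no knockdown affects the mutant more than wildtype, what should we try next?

The search assumes that a population still has its starting genotype after extensive multiplication. But a harmful change tends to disappear when individuals without it reproduce faster. An established worm line, for example, can lack one of its founder's mutations, probably because breeding purged an allele that causes death or sterility.

Here the harmful change is the alanine pair, and an error-prone polymerase can supply genomes without it. If those produce the mosquito signal, the knockdowns compare wildtype with wildtype. A larger screen would pursue a tolerance that doesn't exist.

The next experiment, better done before any knockdown, is to sequence RNA from the mosquito cells. Wildtype sequence can take over there in 48 to 72 hours, without spreading, and make a common requirement seem peculiar to mammals. Compare the input with DNase-treated samples from 24, 48 and 72 hours, reading the RT-PCR traces at every altered base. Confirm that RNA levels clearly exceed a polymerase-dead control, since leftover input can mask revertants. If wildtype accumulates, suspend the screen and repeat from a freshly isolated, verified clone to check for contamination.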